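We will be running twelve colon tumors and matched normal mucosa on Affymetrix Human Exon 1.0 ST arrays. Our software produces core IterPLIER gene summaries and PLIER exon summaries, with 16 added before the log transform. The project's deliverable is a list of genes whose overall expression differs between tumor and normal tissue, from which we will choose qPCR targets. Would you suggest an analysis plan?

Your existing summaries are suitable for this job. The combination causes trouble when an exon's log change has its gene's log change subtracted from it to call splicing. On these arrays, about 90% of significant exons in up-regulated genes then come out as skipped, and about 95% in down-regulated genes as included. A splicing project would therefore need RMA at both levels, a check that the index does not follow gene change, and RT-PCR confirmation.

Your deliverable is a list of differentially expressed genes, so that subtraction never enters the analysis. PLIER-based summaries are at little disadvantage for identifying such genes.

Start with the usual array quality checks, and remove genes that are undetected in both tissues. For each remaining gene, calculate the tumor minus normal log2 difference within each patient. Apply a paired test or a linear model with a patient term, and control the false discovery rate. Rank the significant genes by the size and consistency of their changes.

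Keep your current pipeline, and choose the qPCR targets from that ranking.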